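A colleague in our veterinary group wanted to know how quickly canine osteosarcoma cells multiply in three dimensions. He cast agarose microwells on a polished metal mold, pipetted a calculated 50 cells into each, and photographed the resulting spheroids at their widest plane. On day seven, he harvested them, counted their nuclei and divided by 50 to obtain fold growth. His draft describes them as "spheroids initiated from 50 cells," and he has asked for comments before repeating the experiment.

Cells can be trapped by agarose without adhering to it. Demolding can leave rough walls, even with a polished mold, and most cells caught there stay for days. The others still make a tidy spheroid, so these photographs cannot establish that it began with 50. If only half arrived, the draft understates fold growth twofold and misses a whole doubling. Losses that large are possible, but their usual size is poorly documented, and no standard factor can repair the data.

For now, he should write "50 cells seeded per well; incorporation was not measured."

In the repeat, he should count about ten trial dispenses from a continuously stirred suspension. The most valuable addition comes next: at a declared time zero, he should image the entire depth of several wells per casting batch and tally the cells outside each aggregate. Spare wells with fluorescent cells make this easier. The starting number is delivered cells minus outside cells, and the collected fraction is that difference divided by delivered cells. Nuclear counts in a few aggregates, taken before much division, provide an independent check.

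Fold growth then equals the final count divided by the measured starting number. The paper should give both seeded and starting numbers, along with the standard deviation, well count and time. If essentially nothing remains outside, he can use the delivered count.

Heavy or uneven trapping would justify abandoning the mold. He could load a 96-well plate with 100 µL per well of 1.5% agarose at 40 °C, then apply filtered 25 °C air at about 10 L/min for 30 seconds through a flat-tipped needle with a 260 µm bore, centered 3 mm above the liquid. Flow and distance need joint tuning to produce a smooth hollow without making the liquid oscillate. Finally, he should confirm by imaging that his canine cells reach the bottom and leave the walls clear.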